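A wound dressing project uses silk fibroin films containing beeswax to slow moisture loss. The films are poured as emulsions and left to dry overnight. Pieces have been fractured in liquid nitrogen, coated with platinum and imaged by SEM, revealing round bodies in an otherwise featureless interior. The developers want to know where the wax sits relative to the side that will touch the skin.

Begin with drying. While the emulsion remains fluid, droplets can move and collect at interfaces. Thus total wax equals interior wax plus top wax plus bottom wax. Buoyancy favors the top, but does not guarantee that the bottom term is zero.

Next consider the signal. A metal-coated fracture yields mainly topographic contrast. Globules create bumps and sockets, whereas a waxy layer may break flush with the protein. The image therefore establishes interior wax and leaves both other terms unknown.

Finding them requires contrast that follows composition. Add Sudan III to the wax before emulsification, dry as usual, and view sections by differential interference contrast at around 200×. Since edges produce optical artifacts, include wax-free fibroin. Since deposits can be patchy, also scan several areas of each face by SEM at 1000–2500×.

It follows that colored borders plus internal globules indicate partial stratification, while color throughout, with matching surface findings, indicates dispersion. This argument shows what SEM could miss. Direct evidence is slight, so fibroin needs its own test.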